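When an inhibitor touches two processes that feed one measurement, subtraction credits both to the target on the label.

Microbiologists add catalase to honey to destroy peroxide, and call the lost antibacterial activity peroxide's share. But catalase can also weaken methylglyoxal, another antibacterial ingredient, so that share can come out too large.

Pharmacologists silence sensory nerves with capsaicin to learn how much they dilate blood vessels. In rat gut vessels, the peptide it releases also suppresses nitric oxide, a dilator from the vessel lining. Again, two things are removed and only one is named.

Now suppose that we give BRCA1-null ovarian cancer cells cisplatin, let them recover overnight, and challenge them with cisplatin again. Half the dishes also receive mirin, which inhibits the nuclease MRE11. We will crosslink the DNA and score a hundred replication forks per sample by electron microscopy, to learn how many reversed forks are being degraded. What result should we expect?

Our answer will be another difference made by one inhibitor, and it will contain everything that inhibitor changes. Mirin is our catalase, and digestion of reversed arms is our peroxide. What corresponds to methylglyoxal? A pre-dose encourages forks to restart beyond the damage using PRIMPOL, leaving gaps instead of reversing, and MRE11 acts on that pathway too.

So expect few reversed forks without mirin and clearly more with it. You will be tempted to say that the extra ones were saved from destruction, when without the drug they might never have formed.

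Mirin is not a neutral test of degradation. It reduces detectable gaps and may steer forks toward reversal, although that steering is unproven. Measure degradation separately with DNA fibers, including a single-dose control, which should show roughly 30% shortening that mirin prevents. Then score reversal and internal gaps without mirin, with and without the pre-dose, including BRCA1-restored cells whose forks are protected. If pre-dosing gives intact tracts, more gaps and less reversal even in protected cells, favor reduced formation, whatever mirin restores.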